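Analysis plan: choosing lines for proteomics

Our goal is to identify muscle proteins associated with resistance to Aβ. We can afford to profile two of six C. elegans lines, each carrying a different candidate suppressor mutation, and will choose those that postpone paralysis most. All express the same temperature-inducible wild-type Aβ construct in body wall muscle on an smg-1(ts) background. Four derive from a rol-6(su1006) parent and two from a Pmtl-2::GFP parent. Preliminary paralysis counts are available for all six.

Selection will rest on each line's delay relative to its own Aβ-expressing parent. Roller strains paralyze later than GFP strains bearing the same construct, despite their abnormal movement. Ranking raw times could therefore spend the proteomics budget on ineffective mutations in Rollers while discarding a true suppressor in a GFP line.

1. We will pilot each marker separately, moving synchronized third-stage larvae from 16°C to 25°C. Scoring every two hours will begin between 12 and 18 hours, at the early end for GFP lines.
2. Each candidate will run beside its parent at least three times, with three populations totaling over 100 worms per genotype.
3. We will calculate T50(candidate) − T50(parent) within runs, where T50 is the time to 50% paralysis. No fixed Roller correction will be applied, because the delay is documented in few strains and may vary.
4. Immunoblots at about 24 hours will flag lines with less total Aβ after normalization to loading.

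Finalists will be retested with the other marker where feasible, and their delays should persist. Each selected line will then be profiled alongside its parent.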